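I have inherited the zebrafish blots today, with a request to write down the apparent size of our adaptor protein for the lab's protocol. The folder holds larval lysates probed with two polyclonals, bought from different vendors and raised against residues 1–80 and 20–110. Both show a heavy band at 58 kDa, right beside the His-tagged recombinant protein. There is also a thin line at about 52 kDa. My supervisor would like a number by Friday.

Writing "58 kDa" now could enshrine some other protein in our protocol. These immunogens overlap, so both sera might share a cross-reaction, while the tag might drag my standard disproportionately high. A scarce adaptor could well be that thin line. I'll test both bands by comparing equal amounts of control and knockdown lysate, confirming depletion myself, and probing with both sera plus a C-terminal antibody. Untagged, tagged and empty-vector transfections go alongside. Whichever band fades with all three antibodies and fits the untagged position gets the name. Until then, I'll list both sizes as unassigned.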